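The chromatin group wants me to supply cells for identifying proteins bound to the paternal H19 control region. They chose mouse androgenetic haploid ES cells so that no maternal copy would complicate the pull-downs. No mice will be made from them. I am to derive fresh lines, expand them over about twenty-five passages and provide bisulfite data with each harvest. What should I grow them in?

Most people would try serum with a2i/LIF throughout, but H19 methylation would gradually fade, spoiling the pull-downs. Starting serum-free gives outgrowths that fail to passage.

I will therefore keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF constant from blastocyst plating onward. I will use DMEM with 15% serum only for the outgrowth and first one or two passages, then move permanently to serum-free N2B27. Few lines have been followed this way, so I will check H19 methylation in each feeder-depleted harvest before handing it over.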